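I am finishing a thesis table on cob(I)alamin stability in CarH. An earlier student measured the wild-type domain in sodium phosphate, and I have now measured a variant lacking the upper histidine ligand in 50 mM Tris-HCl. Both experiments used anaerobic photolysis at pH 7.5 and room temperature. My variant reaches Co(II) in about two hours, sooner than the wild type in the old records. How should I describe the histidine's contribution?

Writing that the histidine stabilises Co(I) would assign to one residue a difference that the buffers could produce. Both forms of CarH lose Co(I) faster in Tris than in phosphate. In Tris, you should actually expect the variant to last roughly twice as long as the wild type, so your table could have the direction wrong.

Measure the two proteins again in a common buffer. Exchange each completely into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, and prepare a parallel pair in Tris. Hold pH, ionic strength, temperature, oxygen removal and photolysis constant across all four samples. Track the loss at 388 nm, checking that 475 nm rises in step. For exponential decays, fit A(t) = A∞ + ΔA·exp(−kt) and calculate each half-life as ln(2)/k.

Calculate the variant-to-wild-type ratio only within a buffer, and put the conditions beside every entry. Do not rescale the old numbers, because no general correction is known. Describe even the phosphate lifetimes as lower bounds on what these proteins can sustain, since phosphate is only presumed to be more inert.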